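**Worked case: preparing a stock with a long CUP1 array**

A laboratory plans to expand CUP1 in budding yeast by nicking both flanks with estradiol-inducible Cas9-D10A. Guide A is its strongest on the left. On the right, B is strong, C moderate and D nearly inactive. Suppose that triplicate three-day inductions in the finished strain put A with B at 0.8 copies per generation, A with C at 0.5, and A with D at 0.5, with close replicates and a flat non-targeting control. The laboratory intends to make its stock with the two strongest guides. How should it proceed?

The laboratory should go ahead with A and B.

Combining the strongest guides is risky when the choice rests on solo rates alone. At native CUP1, two strong guides can add less than their sum, and a moderate or nearly inactive partner can make a faster pair. Here, however, the rates belong to the pairs themselves, in the strain that will be used, and A with B is the fastest. The weaker partners have had their chance. Whether cooperation depends on simultaneous breaks or on sequence and position, its effect is already included in these figures.

Nor does it matter whether 0.8 falls short of the summed solo rates of A and B. A stock is built from copies actually gained, and a less-than-additive pair can still be the quickest available. The procedure is the ordinary one.

1. Use A and B with exactly the same sequences and nick positions, in the same finished strain, since the rate belongs to that combination.
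2. Measure starting copy number by qPCR against a single-copy reference gene.
3. Estimate the growth required as the desired gain divided by the pair's rate. Adding 16 copies at 0.8 per generation should take about 20 generations.
4. Induce triplicate cultures with 10 nM β-estradiol for three days, with a non-targeting control alongside. Dilute as needed to keep the cells growing.
5. Record cell densities at each passage. The generations in a passage equal log2(final density / starting density), and the passages are added together.
6. Measure copy number again, and divide the gain by total generations to record the rate for this batch.
7. Wash out the inducer, streak for single colonies, and measure several clones, because a culture's reading is an average over its cells.

No further search for a partner is needed. The laboratory expands with its two strongest guides and freezes the clones that reach the desired copy number.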